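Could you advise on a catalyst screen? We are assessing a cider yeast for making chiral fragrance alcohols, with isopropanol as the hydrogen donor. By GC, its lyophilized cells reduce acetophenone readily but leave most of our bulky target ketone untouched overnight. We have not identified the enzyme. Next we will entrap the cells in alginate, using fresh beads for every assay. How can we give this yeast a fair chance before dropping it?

Most people would make only calcium beads, which risks blaming the yeast for a limitation of the gel. The gelling ion affects catalysis. With Candida parapsilosis, fresh zinc beads can push slow ketones, even amine-bearing ones, considerably further. Their weakness emerges on repeated reuse, which your screen avoids.

That ranking rests on one strain with a zinc-dependent reductase, and its cause is unknown. Test it in your yeast, and do not assume it for a zinc-independent enzyme or glucose-driven regeneration.

Stir 4 g dried cells in 20 mL water into a cooled solution of 0.8 g sodium alginate in 40 mL water for an hour. Drip half into zinc chloride and half into calcium chloride, both chilled and 2% w/v. Cure for 12 hours and wash three times in 50 mM Tris, pH 7.5.

Assay 10 mM target ketone with 4% v/v isopropanol at 30 °C, sampling at 2, 4, 8 and 24 hours. Acetophenone could plateau with both and conceal a difference. Choose by conversion and enantiomeric excess.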